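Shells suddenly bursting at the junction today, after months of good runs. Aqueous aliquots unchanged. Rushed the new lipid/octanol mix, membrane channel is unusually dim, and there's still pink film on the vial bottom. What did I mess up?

Most likely the lipid never fully dissolved. The pink film is lipid and dye left on the glass, so your octanol is underloaded, which explains both the dim membrane channel and the bursting shells.

- Incomplete dissolution is the first thing to fix. Cap the vial tightly, warm it to about 40 °C, vortex, and bath sonicate for 10 to 15 minutes. Repeat until the glass is clean and the liquid stays clear at room temperature. If you've already withdrawn much of the liquid, remake it, because the remainder will end up too concentrated.
- Leftover chloroform could be contributing if you also shortened the drying. In that case, start again with a thin film, dry it under nitrogen, and give it at least two hours under vacuum before adding octanol.
- A wrong stock volume or concentration becomes the suspect if everything dissolves but the signal stays dim. Check your numbers against the last good batch.

The quickest test is to run the redissolved mix with the same aqueous aliquots, pressures and imaging settings. If brightness and stability return together, you have your answer. Any leftover good mix makes an even better control. Flush or replace the lipid line first, or you'll spend the start of the run testing the weak mix again, and spin the new solution briefly so that flakes don't reach the junction.

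If the film won't budge, make a fresh batch at your usual concentration and leave it mixing for a few hours or overnight, protected from light. For mostly DOPC mixtures, you can also keep a stock at around 100 mg/mL in ethanol and dilute it into octanol on the day, which avoids the slow step when you're rushed.

Should brightness recover while the shells still burst, switch to a freshly coated chip. Octanol from the failed run may have fouled the outlet channel, and you'd see it clinging to the walls just past the junction.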